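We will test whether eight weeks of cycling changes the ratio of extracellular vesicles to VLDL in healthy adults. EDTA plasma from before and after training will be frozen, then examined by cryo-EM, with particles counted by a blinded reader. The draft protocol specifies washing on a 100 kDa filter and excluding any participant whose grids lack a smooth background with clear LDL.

The exclusion rule will be dropped. Ultrafiltered human plasma is very granular and shows VLDL without distinct LDL, so the rule would remove participants for an expected appearance. Limited qualitative imaging underlies that expectation.

Because ultrafiltration may also miss particles, we will use size exclusion chromatography, which clears the background. Each clarified 0.5 mL sample will pass through a 35 nm qEVoriginal Gen 2 column in DPBS, with four 0.4 mL fractions collected beyond 2.9 mL. The endpoint will be each participant's change in vesicle-to-VLDL ratio within fraction two.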